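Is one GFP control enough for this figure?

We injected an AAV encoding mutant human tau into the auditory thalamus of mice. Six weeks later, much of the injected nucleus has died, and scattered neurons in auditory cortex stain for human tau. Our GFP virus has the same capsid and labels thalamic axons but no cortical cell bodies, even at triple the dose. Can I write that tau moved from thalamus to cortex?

Best answer: Not yet. Dying terminals may release AAV that transduces cortical neurons, which then make their own tau. That is a leading explanation here. Your GFP control tested healthy axons, so tripling its dose gives no reason to favor protein transfer.

Co-inject GFP vector with the damaging tau dose, and compare with GFP alone at equal total particles. Cortical GFP appearing only with degeneration suggests vector release. This evidence is indirect, because GFP protein could also leak, so check those neurons for transgene RNA. Meanwhile, report both routes as possible.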